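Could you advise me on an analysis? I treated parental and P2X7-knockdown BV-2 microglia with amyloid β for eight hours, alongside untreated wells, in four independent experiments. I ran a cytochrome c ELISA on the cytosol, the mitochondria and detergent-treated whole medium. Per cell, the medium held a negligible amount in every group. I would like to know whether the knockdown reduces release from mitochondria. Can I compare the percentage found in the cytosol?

Use the cytosolic share, C/(C + M), where C and M are the cytosolic and mitochondrial amounts from equal numbers of cells. Subtract each line's untreated value from its treated value, then report the difference between lines with a confidence interval across your four experiments.

This ratio can understate release when microglia export cytochrome c in microvesicles, and unequal export can even reverse a comparison. Your detergent-treated medium would have included that cargo, however, and it held a negligible amount in every group. Your two cellular fractions are therefore enough.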